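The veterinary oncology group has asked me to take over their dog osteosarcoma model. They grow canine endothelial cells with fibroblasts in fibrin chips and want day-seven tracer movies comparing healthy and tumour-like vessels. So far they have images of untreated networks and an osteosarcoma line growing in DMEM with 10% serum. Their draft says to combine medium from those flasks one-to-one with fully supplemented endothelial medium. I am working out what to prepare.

One-to-one is a heavy dose for vessels that must still carry tracer after a week. With that much conditioned medium, networks tend to keep expanding instead of settling, and flow becomes hit-and-miss. A stronger tumour marker would not reassure me, since expression can rise even in unusable cultures. I will rewrite the draft around one-third.

That figure has only qualitative support, from a colorectal line, and I cannot assume it transfers to dog cells. I will test one-fifth and one-quarter too, and let tracer passage decide. Cell-free DMEM with serum, incubated and diluted identically, will show what the carrier does.

To make the stock, I will culture about a million osteosarcoma cells in 20 mL for five days and spin out the debris.

The chips will spend their first 24 hours in complete medium. After that I will leave out VEGF and FGF, in healthy chips as well, because one-third is only known to work on that timetable. Still, untreated networks perfuse in some hands with both factors present. I will run a continuously supplemented set, with and without tumour medium, and compare flow and shape at the end.

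Conditioning starts at hour 48. For one-third, I need 1 mL stock per 2 mL fresh medium, the latter containing its remaining supplements at 1.5 times the usual concentration.

Each morning I will restore a head of about 10 mm in the opposite direction, targeting interstitial flow of a few micrometres per second. Our reservoirs hold millilitres, so replacement on alternate days should do.

Around hour 168, I will check passage of 70 kDa dextran before anything else goes in. I am looking for winding, bulging vessels, perhaps 50% wider than healthy ones, with slightly more coverage. A few broken segments on day five will not change my plan. Gel peeling away or dextran stalling will mean using less stock.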